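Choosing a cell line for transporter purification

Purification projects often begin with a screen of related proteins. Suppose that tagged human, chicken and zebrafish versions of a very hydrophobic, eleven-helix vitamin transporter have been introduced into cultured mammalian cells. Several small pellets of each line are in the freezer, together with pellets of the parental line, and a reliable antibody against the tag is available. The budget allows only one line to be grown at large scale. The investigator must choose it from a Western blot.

The screen is useful only if each protein survives sample preparation in a detectable form. Membrane proteins are customarily incubated at 37°C because boiling in SDS can aggregate them. Yet even 37°C can erase the band of a very hydrophobic protein, causing a usable line to be rejected. Neither a normal loading control nor a strong band from another transporter excludes this. The first blot should therefore include a room-temperature aliquot of every candidate.

1. Wash each pellet and digest it with DNase I before adding SDS. Otherwise, DNA leaves the unheated lysate too viscous to load accurately.
2. Mix with an equal volume of room-temperature 2× Laemmli buffer to reach 2% SDS and 5% β-mercaptoethanol.
3. Divide the lysate before any warming. Incubate one portion at room temperature and one at 37°C for about 45 minutes. Where lanes allow only one treatment, use room temperature.
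4. Run equal amounts in adjacent lanes, including parental cells treated in both ways, and take a long exposure.
5. For each protein, adopt the treatment that gives the clearest specific band. Only then compare the lines.

A candidate already scored blank after warming remains unconfirmed until a fresh pellet has been tested at room temperature, since cooling may not reverse aggregation. If that also fails, turn to immunofluorescence, different extraction or transfer conditions, and verification of the construct and transcript.

Do not reject a candidate merely for running about 20–25% below its predicted mass, as intact membrane proteins can do so. A band at twice the expected mass may be a dimer. Heat a separate portion to 80–85°C, and take loss of that band with persistence of the monomer as support.

The evidence for rescue at room temperature is narrow, and aggregation is an inferred explanation. Cooler treatment is not necessarily better for every protein, which is why both are run.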